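Judging by tumour markers alone, you would give blood vessels grown on a chip plenty of medium from tumour cultures. The markers do rise, but high proportions deform the vessels until fluid no longer passes reliably, probably through overstimulation.

Likewise, extra capture beads seem a safe way to collect more transfer RNA. Yet when the RNA is digested on them in a small volume, a surplus can lower the signal, possibly by hindering digestion. Both steps can be pushed past their useful range.

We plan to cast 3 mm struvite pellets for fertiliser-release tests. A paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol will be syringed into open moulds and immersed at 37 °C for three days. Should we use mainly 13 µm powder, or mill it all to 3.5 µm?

Milling everything also maximises one helpful input, which may obstruct something else that the product needs.

| System | Increased | Put at risk |
|---|---|---|
| Chip | Tumour medium | Flow |
| RNA assay | Beads | Signal |
| Pellets | Surface area | Struvite |

The mechanisms differ, so the outcome here must be learned separately. Fines probably restrict incoming water, favouring dittmarite, with one crystal water, over struvite, with six. Your release curves would describe the wrong mineral.

Choose the 13 µm powder. In this water-free paste, finer milling leaves conversion unimproved and can nearly eliminate struvite, even in small pieces. If syringing is difficult, replace about a quarter of the Mg3(PO4)2 with 3–4 µm powder, accepting some loss of struvite. Confirm the phases by X-ray diffraction before measuring release.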